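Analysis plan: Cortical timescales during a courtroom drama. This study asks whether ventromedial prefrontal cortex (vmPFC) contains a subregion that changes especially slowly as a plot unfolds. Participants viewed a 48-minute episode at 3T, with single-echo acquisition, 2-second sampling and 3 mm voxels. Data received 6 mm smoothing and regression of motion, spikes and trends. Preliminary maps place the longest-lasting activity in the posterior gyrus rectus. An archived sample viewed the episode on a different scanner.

The posterior gyrus rectus lies just above the sinuses, where steep field gradients degrade the signal. One might expect noise to shorten autocorrelation there, but after smoothing and conventional cleanup, poor signal can accompany longer autocorrelation. Slow fluctuations from respiration, motion and drift are a plausible, untested cause. Our preliminary peak could thus be an artifact, and the primary test will be whether it survives adjustment and replication.

We will first derive temporal signal-to-noise ratio (tSNR) for every voxel, dividing the mean retained from before denoising by the standard deviation over time. Autocorrelations will span 100 seconds, with an extension if no plateau is reached. From the fit A(t) = a·exp(−bt) + c, decay time will be defined as ln[a/(0.1 − c)]/b. Fits whose offset c is 0.1 or more have no crossing and will be flagged. Alternative thresholds will also be examined.

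Evidence for the tSNR relationship differs between laboratories, so we will establish its direction and strength by plotting decay against tSNR in each sample. We will then regress out tSNR in the new and archived samples independently and correlate the residuals across corresponding voxels. A slow subregion will be reported only if it appears in both adjusted maps. We will call it reproducible without claiming that it must be neural, since both samples share similar sinus anatomy.

Primary visual cortex will serve as the within-participant reference. We will compare regional medians before and after matching voxels on tSNR. Conclusions will rest on rank order, as vmPFC estimates in seconds may double or halve with the dataset.

Finally, we will repeat the analysis with less smoothing and with stronger high-pass filtering to see how the tSNR relationship changes. Loss of the peak under filtering will be treated as ambiguous, because filters remove slow neural signal along with slow noise.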